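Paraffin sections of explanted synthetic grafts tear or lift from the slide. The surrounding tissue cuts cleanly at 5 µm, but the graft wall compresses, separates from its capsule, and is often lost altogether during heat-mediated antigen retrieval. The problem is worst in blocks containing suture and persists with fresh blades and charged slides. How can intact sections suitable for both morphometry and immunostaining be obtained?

The likeliest cause is incomplete infiltration, which leaves the porous wall unsupported. Fix for 24 to 48 hours, cut 2 to 3 mm rings with the capsule attached, and use a long processing cycle with three or four hour-long vacuum changes of a hard paraffin. Existing blocks can be reinfiltrated. Test bare graft first, since xylene and hot wax can damage polycaprolactone and some polyurethanes.

Tears starting at a stitch indicate suture drag. Remove sutures after fixation or sample between them, and orient the block so any remaining suture meets the blade last. Chill on wet ice and cut slowly, using tape transfer if the wall still separates.

Loss during retrieval is an adhesion problem, because polymers bind poorly to charged glass. Use a high-adhesion hydrophilic slide, drain well, dry overnight at 37°C and bake for an hour at 60°C if the polymer tolerates it. Replace boiling with retrieval buffer at 60 to 70°C overnight, or use enzyme digestion, validating each antibody on a positive control.

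If that fails, split future explants. Embed sutured anastomoses in methyl methacrylate for morphometry, and freeze adjacent lightly fixed rings for tape-assisted cryosections, which often need no retrieval and suit solvent-sensitive polymers. Photograph each ring with a scale before processing to preserve its true dimensions.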